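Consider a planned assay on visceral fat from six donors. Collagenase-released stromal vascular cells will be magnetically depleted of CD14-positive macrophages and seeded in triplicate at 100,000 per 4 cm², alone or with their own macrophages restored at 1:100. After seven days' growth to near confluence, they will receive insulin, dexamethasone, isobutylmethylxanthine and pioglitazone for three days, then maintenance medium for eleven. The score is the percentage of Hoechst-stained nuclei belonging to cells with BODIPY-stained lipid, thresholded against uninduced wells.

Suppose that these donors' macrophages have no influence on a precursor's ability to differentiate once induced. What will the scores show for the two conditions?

Restoring macrophages at 1:100 adds about 1,000 cells to 100,000. The seeding density is 25,000 per cm², against a rough confluent density of 40,000 to 60,000 for these stromal cells. Even allowing for incomplete attachment, only about one to three doublings are needed, which fits comfortably within seven days.

Macrophage products could alter proliferation before induction, and because adipogenesis depends on density, a growth difference could masquerade as a differentiation effect. That would require one condition to be appreciably sparser at induction, or to have a different proportion of competent precursors. Here both conditions approach the same contact-limited ceiling, which compresses modest differences in growth rate. The score is also a fraction of nuclei, so extra cells do not raise it in themselves. A large, selective growth effect from so few macrophages is unlikely, and nuclear counts in a parallel well at induction would reveal any important density gap.

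The macrophages could also enter the score directly, either as lipid-negative nuclei or as lipid-laden cells mistaken for adipocytes. They divide little, so after the precursors expand they should make up roughly 0.5% of nuclei or less. If the true score were 30%, counting them all as negative would lower it to about 29.9%, and counting them all as positive would raise it to about 30.4%. Both shifts are smaller than ordinary variation between wells.

The two conditions should therefore give essentially the same percentage of lipid-positive cells within each donor, with paired differences scattered around zero. Induced wells should score above the uninduced background, although absolute values may be modest for visceral precursors and may vary considerably among the six donors.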